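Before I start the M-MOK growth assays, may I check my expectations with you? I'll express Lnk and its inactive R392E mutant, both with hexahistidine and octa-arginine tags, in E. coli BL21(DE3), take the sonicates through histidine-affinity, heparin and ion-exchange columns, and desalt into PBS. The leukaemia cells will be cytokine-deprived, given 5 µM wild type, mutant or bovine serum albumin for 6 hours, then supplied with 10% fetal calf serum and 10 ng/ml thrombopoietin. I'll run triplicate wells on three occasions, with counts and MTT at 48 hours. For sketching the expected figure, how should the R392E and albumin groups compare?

Counts reflect the balance of division and death, while MTT reflects cell number multiplied by each cell's reducing activity. R392E disables the SH2 domain through which Lnk restrains thrombopoietin signalling via Mpl and JAK2, so with no Lnk activity delivered I would expect growth like that with albumin. What else in the mutant preparation could move either readout?

Bacterial endotoxin comes to mind, since it can cling to an arginine-rich protein and albumin would not control for it. However, three chromatography steps should reduce it considerably, and the remainder would have to change the growth of a megakaryoblastic line already driven by serum and thrombopoietin. I have no particular reason to expect the strong response that I would from monocytes.

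The octa-arginine tag is also unmatched by albumin. Cationic carriers can damage membranes or alter MTT reduction, but substantial toxicity generally needs more than 5 µM. A visible gap at 48 hours would require appreciable cell loss or sustained slowing, which seems unlikely. A purely metabolic effect would appear in MTT without a matching change in counts. If Lnk had no specific effect and the tag or contaminants were responsible, wild type and mutant would shift together.

Finally, an SH2 mutant might interfere with endogenous Lnk or retain slight inhibitory activity. Noticeably faster growth would require endogenous Lnk to be a strong brake at this generous thrombopoietin dose, and nothing here suggests that. Residual inhibition should be small without phosphotyrosine binding.

I would sketch R392E and albumin at about the same height for both counts and MTT, with albumin set to 100% and the mutant within ordinary experimental scatter of it. Wild type should fall below both if the delivered Lnk is active.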